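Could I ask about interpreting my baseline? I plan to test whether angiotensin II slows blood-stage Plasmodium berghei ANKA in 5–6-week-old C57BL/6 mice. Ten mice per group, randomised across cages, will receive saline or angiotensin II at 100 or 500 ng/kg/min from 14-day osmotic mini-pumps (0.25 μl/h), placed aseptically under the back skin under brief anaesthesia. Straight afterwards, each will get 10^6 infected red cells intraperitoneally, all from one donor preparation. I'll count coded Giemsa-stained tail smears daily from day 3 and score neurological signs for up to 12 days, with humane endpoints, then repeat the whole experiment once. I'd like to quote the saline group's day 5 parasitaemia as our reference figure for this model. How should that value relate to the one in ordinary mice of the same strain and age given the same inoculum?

It should be about the same as in unoperated mice, within the usual variation between infections.

The one thing that gives me pause is that your saline mice have surgery just before inoculation, and stress or wound inflammation could conceivably affect the parasite. To shift day 5 parasitaemia appreciably, though, the operation would have to remove a good part of the inoculum or alter multiplication over several of the roughly 24-hour cycles. Is that likely here? The anaesthesia is brief, the corticosterone rise lasts hours, and the inflammatory response to a small, clean wound is mild and fades over a few days. The pump sits under the back skin, so the peritoneum that receives the parasites is undisturbed. A million infected cells establish infection reliably, and early growth depends mainly on the viable dose and the supply of suitable red cells, neither of which a nearly bloodless implantation should change much. The saline itself amounts to only 6 μl a day. I would expect any effect to be small beside the ordinary differences between donor preparations.

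As for the hormone comparison, all three groups have the same operation, so saline pumps are the right control.

Go ahead and quote the day 5 value as your reference. Give the mean and spread for each of the two experiments, and state the inoculum, the route and that the mice carried saline pumps.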